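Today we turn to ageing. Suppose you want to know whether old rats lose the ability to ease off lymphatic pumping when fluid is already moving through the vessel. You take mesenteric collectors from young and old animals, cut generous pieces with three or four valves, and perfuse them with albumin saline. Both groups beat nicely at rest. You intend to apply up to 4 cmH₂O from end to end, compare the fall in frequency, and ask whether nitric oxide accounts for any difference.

Before comparing ages, ask whether your young controls will respond at all. In this preparation they usually won't, and you cannot detect the loss of a response that was never there.

The likely reason is hydraulic. Flow, Q, equals the pressure difference divided by the sum of pipette and vessel resistance. Wall shear is 32μQ/(πD³), where μ is viscosity and D is internal diameter. A longer vessel carries less flow, so it feels less shear and releases less nitric oxide.

Your biggest decision, then, comes at dissection. Cut two-valve segments for both ages. Healthy ones generally respond, with frequency dropping by around half. If you must keep them long, include 1 mM L-arginine, the nitric oxide precursor, in the 0.5% albumin saline filling tubing, pipettes and lumen. Frequency and amplitude should then fall, but you are comparing enhanced responses and must say so.

Mount the vessels on resistance-matched pipettes with tips about 100 µm in outer diameter. Give them 45–60 minutes at 37°C and 3 cmH₂O, and superfuse with albumin-free saline while recording. Run inlet/outlet pressures of 3/3, 4/2 and 5/1, two minutes apiece. Go back to 3/3, and accept vessels that regain at least 75% of baseline amplitude within ten minutes.

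Now, the mechanism. Can you simply add L-NAME to an arginine-filled vessel? No, because the two compete, and the inhibition often survives. Nor should you go to 1 mM L-NAME, which steadily weakens pumping without any flow. Take separate, unsupplemented two-valve segments and compare responses before and after 20–30 minutes in 100 µM L-NAME.

If a control ignores flow, give 1–10 µM acetylcholine without the blocker, and look for about 30% slowing. Then try a short segment. When both work, suspect shear rather than injury.

The evidence here is slim, and the shear explanation is inferred, so pilot your apparatus. Wider pipettes or larger gradients might suffice. And don't assume that this holds for mice or the thoracic duct.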